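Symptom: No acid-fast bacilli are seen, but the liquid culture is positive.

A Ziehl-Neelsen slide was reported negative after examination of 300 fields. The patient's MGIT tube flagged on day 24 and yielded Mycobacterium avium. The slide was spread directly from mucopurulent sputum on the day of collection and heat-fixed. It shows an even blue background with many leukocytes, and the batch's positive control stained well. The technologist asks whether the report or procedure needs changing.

Let the negative smear report stand, report the culture separately, and keep your usual heat fixation.

Fixation becomes a concern when the drop on the slide comes from liquid culture. Such smears adhere poorly after heat alone, despite the albumin in the broth, and can leave clear glass after staining. They benefit from UV-C after heating, for about 10 minutes in a crosslinker or at least 4 hours under a cabinet's germicidal lamp.

This slide was made from sputum, and its continuous background of leukocytes shows that the material stayed in place. There is no loss for UV to correct, and irradiation could weaken the staining of scarce bacilli.

The ordinary explanation is the difference in sensitivity. Direct microscopy needs several thousand bacilli per milliliter, whereas culture detects far fewer, and a late signal fits a small starting number. Record the specimen as smear-negative and culture-positive, and leave its significance to be judged alongside further specimens and the clinical findings.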